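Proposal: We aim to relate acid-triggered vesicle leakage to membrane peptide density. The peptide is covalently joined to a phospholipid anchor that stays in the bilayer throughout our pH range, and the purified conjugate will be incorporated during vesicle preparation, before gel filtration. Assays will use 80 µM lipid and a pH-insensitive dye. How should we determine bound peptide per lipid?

Review: Acidification might be expected to disturb the signal, but your dye is insensitive to it.

At such dilute lipid, I would ordinarily ask how you will separate the amount added from the amount attached. Inferring that split from activity can mislead, probably because activity involves steps beyond attachment. For soluble peptides, leakage fits can give partition coefficients severalfold above tryptophan-derived ones, so free peptide must be resolved spectrally at each working concentration.

That difficulty requires a population in the water, however. Your anchor keeps the peptide on the bilayer, so there is no split to estimate and no call for spectral decomposition.

Use the ordinary compositional ratio. Measure peptide in the finished vesicles by amino acid analysis and phospholipid by phosphate assay, divide the first by the second, and plot leakage against that density for each preparation.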